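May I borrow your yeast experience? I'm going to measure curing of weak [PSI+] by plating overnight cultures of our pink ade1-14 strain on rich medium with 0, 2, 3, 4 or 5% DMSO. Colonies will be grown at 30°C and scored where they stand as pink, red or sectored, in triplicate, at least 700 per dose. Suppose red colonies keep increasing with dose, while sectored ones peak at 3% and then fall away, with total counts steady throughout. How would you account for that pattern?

I start with what each colony records. A pink founder carries weak [PSI+], and any descendant that loses its last seed starts a permanently red lineage. Because DMSO is in the agar, loss can continue throughout colony growth. Occasional loss gives red sectors, while rapid, early loss leaves so few prion-bearing cells that the whole colony looks red.

What else differs from the 0% plates? The colour itself develops on DMSO, so any effect on readthrough or pigment wouldn't cancel against the control. Could reversible reddening hide the pink sectors at high doses? It would have to make prion-bearing cells indistinguishable from cured ones at 4–5%, although the two are readily distinguished at 3%. A general colour shift also wouldn't create sharp clonal wedges, which point to heritable loss. It might shift some borderline scores, but I think it unlikely to drive the pattern. Restreaking some red colonies on DMSO-free medium would check this, since cured cells will stay red.

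I also wonder whether DMSO favours cells that were already [psi−]. All doses receive the same cultures, though, so making rare red founders common would require most pink founders to fail to grow. Steady totals exclude that.

I would therefore read this as dose-dependent curing, with loss happening earlier in colony growth as DMSO rises. Up to 3%, more colonies lose the prion in some lineages while keeping visible pink ones. Above 3%, loss is fast enough that colonies which would have been sectored appear wholly red, so the sectored class falls because it is the intermediate outcome. I'd plot red plus sectored alongside the separate classes, expecting that sum to rise or plateau. A red colony needn't mean its founder was cured before dividing, since rapid seed dilution during growth would look the same.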